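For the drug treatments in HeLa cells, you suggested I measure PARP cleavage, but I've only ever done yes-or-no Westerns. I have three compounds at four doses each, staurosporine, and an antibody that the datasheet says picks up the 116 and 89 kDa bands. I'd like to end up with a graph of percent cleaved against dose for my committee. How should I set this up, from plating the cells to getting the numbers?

Measure both bands in each lane and calculate 100 × cleaved/(cleaved + intact). Label this "cleaved band, % of PARP signal", since your antibody may detect the two forms unequally. That suffices for comparing doses. To claim percent of molecules, first calibrate the blot against Coomassie staining of partly caspase-digested purified PARP, dividing each stained band by its calculated mass.

- Plate 200,000 cells per well in six-well plates. Treat the next day for 24 hours with matched DMSO, including vehicle and staurosporine (1 µM, 4 hours) controls.
- Collect floating and attached cells together, since the floaters hold much of the cleaved PARP. Lyse in RIPA with protease inhibitors and sonicate.
- Run 15 to 20 µg on an 8% gel, with both controls on every blot. Check linearity once with a dilution series.
- Image without saturation, preferably by fluorescence, and measure background-subtracted bands in Fiji.
- Plot three independent experiments against log dose, showing individual points and means. Four doses will show a trend but rarely give a reliable EC50.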